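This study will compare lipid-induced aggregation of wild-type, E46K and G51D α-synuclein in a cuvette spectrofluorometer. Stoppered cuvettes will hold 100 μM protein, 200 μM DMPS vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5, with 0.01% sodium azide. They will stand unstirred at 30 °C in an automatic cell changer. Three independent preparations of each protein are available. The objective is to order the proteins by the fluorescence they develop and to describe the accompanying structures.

Acquisition will be scheduled every 20 minutes for 600 h, and no cuvette will be withdrawn before 400 h. Taking the first plateau as the endpoint could invert the order, because G51D can lag for about 200 h and E46K can rise in stages. Both may finish at least 50 times brighter than wild type.

Slits and detector voltage will be fixed so that the wild-type plateau occupies under 1% of the linear range.

Parallel samples will provide a baseline circular dichroism spectrum, followed by spectra and electron micrographs at 200, 400 and 600 h. Sampling will proceed regardless of fluorescence, since fibrils can mature at constant brightness.

After 400 h, readings may end once every sample has risen and its 12 h medians over the preceding 100 h span less than 5% of its total rise. This rule is unvalidated and cuvettes may shift the timings, so the first run will go the full duration.

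We will report each transition's midpoint and height, rankings at 100, 200 and 400 h and at the end, and any unfinished traces. Intensity will not be interpreted as fibril mass.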